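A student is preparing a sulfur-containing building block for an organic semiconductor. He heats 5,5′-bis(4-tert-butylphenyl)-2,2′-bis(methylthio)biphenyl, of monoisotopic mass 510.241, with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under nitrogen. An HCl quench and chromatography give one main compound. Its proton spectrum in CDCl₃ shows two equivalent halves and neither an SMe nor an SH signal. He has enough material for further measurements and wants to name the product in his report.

Question 1. Which products must he consider, and why can his observations not decide the matter?

Simple demethylation gives the dithiol, and air can convert that to the cyclic disulfide. However, a 2,2′-bis(methylthio)biaryl in hot thiolate can also expel one sulfur and close to a dibenzothiophene, which should be his leading candidate here. All three have equivalent halves, the same aromatic coupling pattern and no SMe singlet. Both cyclic compounds lack SH. Choosing the disulfide by default could therefore overstate the formula by one sulfur, or 32 mass units.

Question 2. What should he measure before drawing anything?

He should establish the number of sulfurs by high-resolution mass spectrometry with soft ionization. For starting mass M, the dithiol is M − 28.031, or 482.210. The disulfide is M − 30.047, or 480.194, and the dibenzothiophene is M − 62.019, or 448.222. These are neutral masses, so he must allow for the ion observed. If sulfur could have been lost in the instrument, he should add elemental sulfur analysis. Oxidation state becomes the question only if two sulfurs remain.

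Question 3. How can he support and confirm the assignment?

His existing spectrum offers an early clue. The protons ortho to the central biaryl bond show only small couplings, up to about 2 Hz. In a planar dibenzothiophene they become deshielded bay protons, roughly δ 8.2 to 8.7 depending on substitution. A similarly substituted, twisted dithiol or disulfide should resonate further upfield.

He can then treat a portion with borohydride. Reversible reduction to a thiol indicates a disulfide, whereas the dibenzothiophene should survive. For firm proof, he should brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation, attach the 4-tert-butylphenyl groups by Suzuki coupling, and compare spectra.

These checks matter because evidence for the closure is narrow, and its mechanism and scope are unsettled. If he needs both sulfurs, he should try less heat or less time while monitoring the sulfur count.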